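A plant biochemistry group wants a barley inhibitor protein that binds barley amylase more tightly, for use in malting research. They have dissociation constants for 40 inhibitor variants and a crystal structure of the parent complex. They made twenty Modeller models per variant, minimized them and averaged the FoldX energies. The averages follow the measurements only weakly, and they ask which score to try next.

Every structure here came from one builder. Write each model's score as

score = signal + builder error + scatter,

where builder error is shared by a variant's models but differs between variants. Averaging N independent models gives

error variance = Var(builder error) + Var(scatter)/N.

The first term survives any N, and minimization or side-chain repair need not remove it. Weak correlation therefore cannot convict FoldX alone. To change that term, rebuild with Rosetta, keeping the template and minimization fixed. Correlate both sets of averages with ΔG = RT ln Kd, and select builder and score together.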